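SiR-actin lights up the skeleton of a mammalian cell, yet barely stains the archaeon Lokiarchaeum. The actin is there, as another probe, FastAct, reveals, but it is a divergent version that SiR-actin probably binds poorly. A faint signal can mean that the target is plentiful in a form the detector overlooks.

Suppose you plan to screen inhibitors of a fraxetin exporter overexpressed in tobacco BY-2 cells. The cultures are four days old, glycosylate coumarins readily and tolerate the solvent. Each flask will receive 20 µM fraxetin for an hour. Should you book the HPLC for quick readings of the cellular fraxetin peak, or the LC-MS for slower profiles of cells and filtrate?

The quick method relies on one version of a variable target. Like the stain that passes over unfamiliar actin, it omits fraxetin carrying a sugar, which is most of what control cells hold. Unlike the microscopist, you can't just switch to detecting the other version, because your cells contain both and convert one into the other.

Expressing an exporter can raise free cellular fraxetin even as the larger conjugate pool shrinks, for reasons still unproven. A successful inhibitor might then lower the peak that you expected it to raise, and be discarded. Book the LC-MS, since direction has to come from all forms on both sides of the membrane.

1. Run expressing and control cells at equal density, with and without inhibitor.
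2. Filter, freeze cells and medium at once, and extract the cells in acidified methanol.
3. Sum the moles of parent and glycosides in each fraction, and check recovery.
4. Shortlist inhibitors that restore the cells' share towards the control value.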